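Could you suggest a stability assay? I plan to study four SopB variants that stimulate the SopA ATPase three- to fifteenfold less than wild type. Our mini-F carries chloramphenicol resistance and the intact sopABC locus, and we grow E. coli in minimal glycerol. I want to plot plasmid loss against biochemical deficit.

You would be grading partial defects by a distant outcome. When a test is easily passed, weak and strong performers score alike. Membrane biologists meet this with cold detergent, which leaves even loosely raft-associated proteins insoluble; differences emerge at an intermediate temperature.

Your lenient condition is having the genes beside their centromere, sopC. For unsettled reasons, this hides substantial defects even with a constitutive promoter. Your plot would be misleadingly flat, making stimulation seem unimportant.

So also supply each whole operon from a low-copy vector to a sopC plasmid lacking partition and killing genes. Try pSC101 with a lac promoter in a host without Lac repressor. Confirm full stabilization by wild type, run empty vector, and select only for the supplier. Expect a sixfold deficit to raise loss a few hundredfold, and plot both layouts.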